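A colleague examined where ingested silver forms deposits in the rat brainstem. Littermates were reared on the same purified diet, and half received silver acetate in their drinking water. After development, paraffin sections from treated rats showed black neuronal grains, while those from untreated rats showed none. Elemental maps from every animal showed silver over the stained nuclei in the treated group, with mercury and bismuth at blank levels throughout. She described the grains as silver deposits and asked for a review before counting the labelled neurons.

Keep the description of the grains as silver deposits, and go ahead with the counts.

The identity of autometallographic grains is in doubt when the exposure history is unknown, as in human autopsy brain. Mercury, silver and bismuth all produce grains. A laser ablation map may then show silver in a form that does not stain, while the grains come from mercury too sparse to map. Such material needs a silver-removal control with potassium cyanide before the grains are assigned to silver, and its unstained cases need mapping as well.

These animals were littermates on one purified diet, and silver was the only metal added. Any background source of mercury or bismuth would also have reached the untreated rats, which have no grains. The design already identifies the metal, and the maps agree with it, so a cyanide step is unnecessary.

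The work can be finished in the ordinary way.

1. Confirm that each staining run included a known positive and untreated tissue, with the same development time for both groups.
2. Examine a counterstain-only section so that pigment is not mistaken for grains.
3. Code the slides, and outline the same nuclei at matching levels and on the same side in every rat.
4. Count the neurons with at least ten grains, divide by all neurons examined in that nucleus, and multiply by 100.
5. Check the silver-107 maps against thresholds from blanks and surrounding tissue, leaving out signal at cut edges.
6. Summarize the percentages by group with confidence intervals, taking the animal as the unit and allowing for litter.

The report should call the outcome the percentage of neurons with stainable silver deposits, since grain counts do not measure total silver concentration. It should also state that the attribution rests on the controlled exposure and the unstained littermates.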